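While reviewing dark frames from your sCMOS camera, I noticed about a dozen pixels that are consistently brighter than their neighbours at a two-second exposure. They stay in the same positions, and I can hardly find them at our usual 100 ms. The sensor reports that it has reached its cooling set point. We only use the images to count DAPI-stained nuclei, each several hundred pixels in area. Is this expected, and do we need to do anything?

Yes, this is expected, and you don't need to do anything for your nuclear counts. These are hot pixels, which have higher dark current than their neighbours. Their extra signal builds with exposure time, so it is about twenty times smaller at 100 ms than at two seconds. A dozen on a sensor with millions of pixels is normal, even with the cooling working properly.

An isolated bright pixel won't be mistaken for a nucleus covering several hundred. Just check that your analysis has a minimum object size, such as 50 pixels, which most counting pipelines already include.

If you ever need long exposures or want cleaner pictures, any of these will deal with them:

- Turn on the camera's defect pixel correction, if it is available.
- Subtract an average of about 20 dark frames taken at the same exposure and temperature.
- Apply a 3 by 3 median filter before segmentation, keeping the raw images for any intensity measurements.

Save today's dark frames with their settings as a baseline. A few new hot pixels over the years are normal, and it would only be worth contacting support if the number rose sharply, they became obvious at 100 ms, or the sensor stopped holding its temperature.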